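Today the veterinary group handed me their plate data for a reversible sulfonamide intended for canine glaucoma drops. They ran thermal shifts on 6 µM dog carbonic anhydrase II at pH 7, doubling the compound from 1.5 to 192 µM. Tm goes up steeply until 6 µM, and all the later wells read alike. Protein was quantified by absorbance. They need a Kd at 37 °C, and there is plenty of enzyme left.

The rise ends at one equivalent, although equilibrium theory says it should continue. A reversible picomolar binder can do this, perhaps because it lets go too slowly during heating. Inferred Kd is proportional to free ligand at a given Tm, so fitting all those wells could make binding look an order of magnitude too weak. I'll anchor on the ligand-free Tm, T₀, and the first saturated point, and merely plot the rest.

That makes stoichiometry critical, and absorbance counts inactive protein too. I'll measure active enzyme, then rerun with close spacing from 0.5 to 2 equivalents and a few high doses. If the plateau really starts well above one equivalent, I should investigate solubility instead. Covalent binding would also rule out anchoring, and a continued rise would mean fitting everything.

I'll fix the unfolding enthalpy ΔHu, heat capacity change ΔCp and binding enthalpy ΔHb. Using kelvin and molar units, with total ligand Lt and protein Pt at the anchor, I'll calculate:

ΔGu = ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)]

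Ku = exp(−ΔGu/(R·Tm))

Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku)

Kd(310 K) = Kd(Tm) exp[(ΔHb/R)(1/310 − 1/Tm)]

Support for this approach is thin, and I can't assume it transfers to the dog enzyme. I'll therefore repeat at pH 5, where affinity is lower, with unfolding parameters for that buffer. Each result then needs correcting with the sulfonamide's pKa, pKs, and this enzyme's zinc-water pKa, pKz:

Kd,int = Kd,obs / [(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

If the intrinsic values fall within about twofold, I'll report the pH 7 estimate as supported. Otherwise, I'll mark it unconfirmed.

Agreement only shows consistency, so I'll also book titration calorimetry near pH 10, where binding should be nanomolar, and compare its intrinsic value. At neutral pH, the isotherm would be too steep to yield Kd.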